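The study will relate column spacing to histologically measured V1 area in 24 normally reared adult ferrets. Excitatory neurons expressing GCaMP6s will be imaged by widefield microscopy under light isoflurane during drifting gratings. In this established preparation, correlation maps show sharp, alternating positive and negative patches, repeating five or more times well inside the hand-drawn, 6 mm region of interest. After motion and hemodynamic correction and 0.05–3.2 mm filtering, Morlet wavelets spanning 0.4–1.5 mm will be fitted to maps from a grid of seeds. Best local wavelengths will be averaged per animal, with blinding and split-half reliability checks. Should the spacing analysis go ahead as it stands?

A relationship with V1 area can be recovered only if estimated wavelength follows true spacing across animals. The first consideration is whether the search range could compress that variation. Ferret columns repeat at roughly 0.8 to 1 mm, and five or more cycles well inside 6 mm imply a period below about 1.2 mm. Wavelets spanning 0.4 to 1.5 mm therefore bracket the expected values, with little reason for estimates to accumulate at either limit.

Filtering could impose an apparent period if its passband closely surrounded the column scale. Here, the cutoffs of 0.05 and 3.2 mm lie far to either side, so gain should change little across plausible spacings. Light scatter favors coarser structure, but it principally reduces contrast without moving the repeats of a well-defined pattern. Sharp, alternating positive and negative patches also argue against domination by global fluctuations under isoflurane.

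The hand-drawn boundary deserves attention because truncated wavelets could bias local estimates, and a bias that varied with V1 size could manufacture a correlation. However, the region has the same nominal extent across animals, the pattern repeats several times clear of its edges, and area is measured independently by histology. Blinding further limits any route by which outlining could track the anatomical result.

Averaging might also mislead if most locations contained only noise, since a best wavelength is returned whether or not real structure exists. That would be a serious concern for maps consisting of a single seed peak and a faint surround. These maps instead contain extended periodic structure, giving the wavelets several genuine cycles to fit, and the planned split-half comparison will show whether differences between animals exceed measurement noise. Reducing the seeds to one value per ferret correctly leaves 24 independent observations.

There are consequently good grounds for confidence that the measurement will preserve real differences in column spacing. The analysis should proceed unchanged.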